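A model with a piece missing distorts its remaining parameters to cover the gap. Plastic particles, for example, often absorb pollutants in a quick burst and then slowly. A single exponential forced through zero can accommodate the burst only by exaggerating its rate constant, yet the curve still looks convincing.

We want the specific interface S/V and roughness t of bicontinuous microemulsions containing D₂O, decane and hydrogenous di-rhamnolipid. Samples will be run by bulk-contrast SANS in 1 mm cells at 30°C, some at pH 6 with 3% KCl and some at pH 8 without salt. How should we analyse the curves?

The customary Porod model also prescribes a shape, a single blurred step, so any surplus signal must go into its parameters. Bulky sugar headgroups probably supply that surplus at high q, as the burst does at early times, lowering t and raising S/V. Unlike uptake curves, these have no tested corrective term, and the salt-free samples may have no Porod region at all.

1. Fit the peak with Teubner–Strey for the period d.
2. Subtract an independently constrained background and fit the tail provisionally.
3. Look for a plateau in q⁴exp(q²t²)I against q, without trimming away shoulders.
4. Compare (d/2)(S/V)/[φ(1−φ)], where φ is the oil fraction, with the expected 6–7. Higher values suggest inflation.
5. Label S/V and t as apparent where there is a plateau, and withhold them elsewhere.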